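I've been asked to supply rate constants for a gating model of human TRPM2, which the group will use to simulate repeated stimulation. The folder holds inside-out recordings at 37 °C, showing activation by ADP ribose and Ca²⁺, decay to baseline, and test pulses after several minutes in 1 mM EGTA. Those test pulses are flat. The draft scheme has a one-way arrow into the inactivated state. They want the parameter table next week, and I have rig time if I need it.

Entering zero for the return rate would turn a limitation of the wash into a property of the protein. If Ca²⁺ promotes inactivation, detailed balance requires the inactivated state to bind it more tightly. The relation I need is recovery rate ≈ k₀ / (1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K that state's apparent dissociation constant. EGTA leaves about 1 nM. If K is far below that, I get flat traces even with a substantial k₀. I need new recordings at low picomolar Ca²⁺, where human channels partly recover.

First, I'll make a wash of 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, brought to pH 7.1 with NaOH. Mg²⁺ stays out because it competes for the chelator, and ADP ribose stays out because it stabilizes the Ca²⁺-bound inactivated state. Every bath solution gets 10 µM dioctanoyl-PIP₂ to maintain the lipid and 200 µM AMP to block TRPM4-like currents. The pipette gets 1 mM EGTA.

Next, I'll inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺, then sample washes from ten seconds to several minutes. I'll use fast exchange and only a few 1–2 s agonist pulses, since recovered channels inactivate again unusually quickly. Fitting normalized peaks against cumulative wash time, excluding pulses, will give a time constant and a plateau.

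Then I'll apply EGTA followed by CDTA for equal times on one patch. Recovery only after CDTA would support trapping. Zebrafish TRPM2 will be my positive control.

If that holds, the model gets a Ca²⁺-dependent return step, marked provisional. The human evidence is qualitative, picomolar levels are calculated from 25 °C constants, and CDTA might strip structural metals. One concentration cannot fix both k₀ and K. At the much higher Ca²⁺ inside cells, recovery may still be negligible.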